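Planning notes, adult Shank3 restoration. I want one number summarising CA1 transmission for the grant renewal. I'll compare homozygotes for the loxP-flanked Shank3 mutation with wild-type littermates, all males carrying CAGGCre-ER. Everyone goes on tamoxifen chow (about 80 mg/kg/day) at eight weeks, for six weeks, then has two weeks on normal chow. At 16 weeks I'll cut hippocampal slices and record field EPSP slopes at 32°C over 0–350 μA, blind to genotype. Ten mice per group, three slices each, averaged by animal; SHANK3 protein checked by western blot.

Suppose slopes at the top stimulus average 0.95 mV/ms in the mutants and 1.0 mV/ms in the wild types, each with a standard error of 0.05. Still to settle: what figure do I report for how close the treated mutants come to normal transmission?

Your ratio is 0.95/1.0, or 95%, with a rough 95% confidence interval of 80–110%. The difficulty is whether that denominator represents normal transmission.

Every animal carries CAGGCre-ER and receives tamoxifen. That matches the groups, but hides anything those factors do. This transgene is strongly and widely expressed throughout life, and Cre-ER has some activity without tamoxifen, so insertion effects or Cre toxicity could lower the wild-type baseline. Two weeks on normal chow would undo neither. The shift needn't be dramatic: if ordinary wild types gave 1.3 mV/ms, purely as an illustration, your mutants would be at 73% of normal. Even a 20% depression of the controls is comparable to the deficit you might hope to rescue, and nothing here excludes it.

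You also lack unrestored mutants, so you can't tell whether the gap closed or was already small on this background. The western blot establishes only that protein returned.

Report “95% of tamoxifen-treated, Cre-positive wild-type littermates (approximately 80–110%)”, without calling it 95% of normal or 95% rescue. A percentage of normal needs additional recordings. Add Cre-negative wild types and mutants, ideally with all four genotypes on both tamoxifen and control chow, and use untreated Cre-negative wild types as your denominator.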